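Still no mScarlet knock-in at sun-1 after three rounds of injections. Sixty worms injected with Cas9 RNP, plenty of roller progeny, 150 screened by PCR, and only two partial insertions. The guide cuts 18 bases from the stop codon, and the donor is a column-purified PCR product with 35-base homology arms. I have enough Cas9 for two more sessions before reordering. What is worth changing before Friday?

My best bet is the distance between the cut and the insertion site, made worse by short arms on a double-stranded donor. Plenty of rollers means your injections are working, and the partial insertions suggest that the guide cuts at least sometimes.

1. Move the cut or fix the donor design. A guide cutting within about 10 bases of the stop is ideal if it can arrive by Friday. Otherwise, recode the stretch between cut and insertion, using silent changes in coding sequence, and start that homology arm beyond the cut. This stops repair from finishing before it reaches the tag. Either way, make sure the edit destroys the PAM or seed.

2. Melt the donor, which is free and can help considerably. Heat it to 95°C for two minutes, cool it stepwise to 4°C, and use about 25 ng/µl final. Add it after assembling the RNP for 15 minutes at 37°C. Confirm a single band, and bead-purify if you can.

3. Screen beyond the rollers. Take about 24 F1s, including non-rollers, from each of the two or three plates with the most rollers. Let them lay, then use a junction PCR, since flanking primers favor the short wild-type product. You can also look for red germline nuclear rims on a compound microscope.

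4. Rule out weak cutting. Sanger sequence the target from 10 to 12 existing roller lysates today. Frequent mixed traces starting at the cut point to a repair problem, while nearly all clean traces mean you need another guide.

I'd spend one session on 20 to 30 worms with the corrected, melted donor, hold the second until you have results, and reorder Cas9 now. If that fails, use 500 to 1,000 base arms, or insert the small split-wrmScarlet fragment from an oligo into a strain expressing the large fragment in the germline. Sequence any positive across both junctions, and check homozygotes for dead eggs and males, which would reveal impaired SUN-1.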